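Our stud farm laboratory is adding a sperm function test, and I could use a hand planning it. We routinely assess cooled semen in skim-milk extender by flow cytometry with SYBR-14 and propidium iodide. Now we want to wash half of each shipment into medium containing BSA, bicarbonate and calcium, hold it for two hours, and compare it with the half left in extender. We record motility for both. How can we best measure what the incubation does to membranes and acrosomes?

Motile sperm bind to one another by their heads in capacitating medium, whereas dead sperm mostly remain free. A single-cell gate therefore samples too many dead cells. Your routine stain is reasonable in milk extender, but in the incubated half it could invent a viability loss of 20–30 percentage points. Total acrosome reaction would also be exaggerated.

For a fair comparison, put both halves through this sequence.

1. Reserve an aliquot for total motility.
2. Dilute in Dulbecco's PBS and give the sperm 30 minutes in the dark with a fixable amine-reactive viability dye.
3. Fix in 2% paraformaldehyde, so that the viability record survives the harsh steps ahead.
4. Wash, loosen the clusters in 1% Triton X-100 for 10 minutes, wash, and resuspend in Accumax.
5. Stain with FITC-PSA at about 37.5 µg/mL for 10 minutes, top up with Accumax, and acquire. Bright acrosomes are intact.

Swimming sperm should have intact membranes, so integrity should trail motility by no more than a few points. A wider gap calls for a microscope check for surviving clusters.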